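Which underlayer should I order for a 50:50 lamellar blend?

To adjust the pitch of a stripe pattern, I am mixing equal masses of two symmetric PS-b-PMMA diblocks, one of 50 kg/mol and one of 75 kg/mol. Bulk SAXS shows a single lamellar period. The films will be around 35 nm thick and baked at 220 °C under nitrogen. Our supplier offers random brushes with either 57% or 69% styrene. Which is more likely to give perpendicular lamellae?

Order the 57% brush, which lies in the standard 55–60% range for lamellae.

Some blends do break that rule. When roughly half the film is very short homopolymer, around 1 kg/mol, the small chains are thought to enrich at the substrate because chain ends favor a hard wall. Lamellae may then stand on a 69% brush, since standing gives both homopolymers access to it.

Both of your ingredients are long, symmetric diblocks. Mixing them adds no short free chains and leaves the overall composition near half PS, so the usual choice is sound.

Graft the brush, rinse away unbound polymer, then coat and bake as planned. Try a few thicknesses around your target, since the ratio of thickness to period matters in films this thin. You should see uniform fingerprints by SEM, without islands or holes. If GISAXS is available, look for in-plane peaks at integer multiples of the primary position and no ring. Check a cleaved edge before transferring the pattern.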